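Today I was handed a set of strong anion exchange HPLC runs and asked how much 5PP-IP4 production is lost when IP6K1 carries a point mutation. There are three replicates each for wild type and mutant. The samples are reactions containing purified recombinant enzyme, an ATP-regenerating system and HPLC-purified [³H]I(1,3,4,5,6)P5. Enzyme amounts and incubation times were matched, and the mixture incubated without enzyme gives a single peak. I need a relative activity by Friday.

In extracts of inositol-labeled cells, the peak at the 5PP-IP4 position appears to hold more than one compound. Most of it can depend on IP6Ks even in untreated cells, yet an unidentified remnant survives their complete loss. With such extracts, I would need a full knockout and would estimate the dependent share as one minus the lipid-normalized knockout-to-wild-type ratio. I would also keep the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak out of the window, since it can rise in the knockout.

Does any of that apply here? The extra labeled species come from cellular metabolism, and these tubes contain one purified substrate and one purified enzyme. The no-enzyme run also shows that neither the stock nor the incubation puts anything at the product position. I have no remnant to correct for.

I will therefore read the whole product peak as 5PP-IP4. I will subtract ordinary counter background, divide product counts by substrate plus product counts, and check that conversion is low enough to approximate initial rates. Then I will divide mutant by wild type and report the mean and spread.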